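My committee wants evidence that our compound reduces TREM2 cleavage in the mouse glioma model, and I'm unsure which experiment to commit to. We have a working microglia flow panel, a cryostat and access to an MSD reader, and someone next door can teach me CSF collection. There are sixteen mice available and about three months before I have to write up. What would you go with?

I'd commit to measuring soluble TREM2 in tumour tissue by MSD, paired with surface TREM2 by flow from the same mice. Less soluble protein alongside preserved or increased surface protein is good evidence of reduced cleavage, whereas either alone could reflect altered expression or cell numbers.

Use four mice to establish the assay and timing, then randomise six each to vehicle and compound, enough for a fairly large effect. Treat established, similarly sized tumours for three to five days and harvest near peak exposure, typically a few hours after the last dose.

Perfuse with cold PBS and split each tumour. Gently homogenise one piece in detergent-free TBS with protease inhibitors and a metalloprotease inhibitor, spin at 100,000 g for an hour, and assay the supernatant. Extract the pellet with detergent so you can report the ratio of soluble to membrane TREM2. Dissociate the other piece cold, again with the metalloprotease inhibitor, and gate microglia and infiltrating macrophages separately.

Spend the first month checking dilution linearity, spike recovery and compound interference in a mouse TREM2 assay. A standard ELISA is a reasonable fallback.

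Add terminal CSF only if your neighbour can collect it, since samples are tiny and easily contaminated with blood. Sections help with localisation, but won't demonstrate cleavage. Freeze plasma and spare brain for drug levels, so a negative result is interpretable.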